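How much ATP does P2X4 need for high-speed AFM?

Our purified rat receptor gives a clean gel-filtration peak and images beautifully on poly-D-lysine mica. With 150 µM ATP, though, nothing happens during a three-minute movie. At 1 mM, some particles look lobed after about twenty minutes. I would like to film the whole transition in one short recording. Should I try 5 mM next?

Raising the dose is the natural move, but it leaves your likeliest problem in place. Polylysine can make P2X4 look sluggish, perhaps by pinning subunits or binding ATP. With a looser hold, expect a response in seconds.

Drop the coating. Soak fresh mica in 1 M KCl, 10 mM Tris-HCl (pH 8.0) for 30 minutes at room temperature, then exchange into calcium-free 25 mM Tris-HCl (pH 7.4), 137 mM NaCl, 2.7 mM KCl. Let the receptor settle for half an hour and wash lightly, keeping ten or more distinct particles in view. Add 200 µM caged ATP in the dark, take a baseline at two frames per second, and deliver a calibrated flash mid-scan.

Your movies will look messier because particles move. Accept that, and regain detail by aligning and averaging roughly ten per time point, without forcing symmetry or picking only lobed ones.

Include UV-only and washout controls. The coating's effect has not been cleanly separated from pH and ATP delivery, so try both surfaces with those held constant.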